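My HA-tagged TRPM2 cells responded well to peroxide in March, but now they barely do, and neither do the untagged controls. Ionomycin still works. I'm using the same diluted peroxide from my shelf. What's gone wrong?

Your diluted peroxide has most likely decomposed. Dilution weakens the stabiliser, and light and trace metals break it down on the shelf. That would explain tagged and untagged cells failing together, while the ionomycin response shows that your calcium detection still works.

Get a new bottle of 30% stock, which is about 9.8 M, and keep it dark at 4 °C. On the day, make 100 mM by adding 10 µl to 970 µl of clean water, keep that on ice, and dilute into recording buffer just before use. Compare old and fresh solutions on the same plating at your March concentration, adding fresh 1 mM as a strong positive and cells without TRPM2 as a negative. Watch for 10 to 15 minutes, because activation depends on ADP-ribose building up. If fresh peroxide restores the response, you're done, though I'd repeat any recent experiments that relied on the old dilution.

If it doesn't, check whether the assay conditions have changed. Pyruvate, serum and very dense cultures all consume peroxide, and TRPM2 responds much less in a cool bath. Wash subconfluent cells into saline containing 1 to 2 mM calcium, without pyruvate or serum, and test at 35 to 37 °C.

After that, suspect the cells, since both lines could have lost expression with passage. Blot for HA, against March lysate if you have some, and replace any inducer or transfection reagent they share. You can also patch with 300 µM ADP-ribose and about 1 µM free calcium in the pipette, which bypasses peroxide altogether. A large linear current puts the fault upstream, in ADP-ribose production, while little current suggests lost channel. Either way, thawing an early vial is usually quicker than rescuing the culture.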